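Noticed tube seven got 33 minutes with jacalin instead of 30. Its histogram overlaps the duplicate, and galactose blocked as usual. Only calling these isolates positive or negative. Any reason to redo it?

No, there's no reason to redo it. Three extra minutes on a 30-minute jacalin stain won't change a positive or negative call, and the matching duplicate and normal galactose block show that the assay worked. Note the actual time and score it with the rest.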